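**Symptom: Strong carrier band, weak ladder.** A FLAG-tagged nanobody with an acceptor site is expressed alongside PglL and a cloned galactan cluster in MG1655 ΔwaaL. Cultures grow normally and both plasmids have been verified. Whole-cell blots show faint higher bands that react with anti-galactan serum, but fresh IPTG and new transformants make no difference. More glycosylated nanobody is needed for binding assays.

**Possible cause:** K-12 makes no O-antigen, yet its leftover O-antigen genes can hinder glycosylation even without WaaL. Adjusting induction leaves them in place.

**Action:** Measure ladder/(ladder + unmodified carrier) on an unsaturated, background-corrected anti-FLAG blot. If this is low, delete wbbH through wbbL, keeping wecA and anything else the galactan pathway needs. Compare both strains under identical conditions, including purified conjugate sugar per litre. Yield can rise about an order of magnitude, but support comes from few systems and some work well unedited, so switch only if your comparison favours it.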